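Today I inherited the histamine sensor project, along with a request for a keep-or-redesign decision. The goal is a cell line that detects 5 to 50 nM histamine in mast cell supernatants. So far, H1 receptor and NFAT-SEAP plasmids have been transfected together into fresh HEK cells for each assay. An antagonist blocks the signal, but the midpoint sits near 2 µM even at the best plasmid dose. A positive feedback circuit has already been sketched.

What do I actually know? The antagonist result supports specificity. Sensitivity is still open, because nobody has tested cells with an integrated receptor. Transient delivery can make a sensor look over a hundred times less sensitive, probably through cell-to-cell differences in copy number that survive any dose optimization.

So the feedback circuit waits. My first job is to move receptor and reporter into separate Sleeping Beauty vectors with different resistance markers, add transposase, and keep the cells under both drugs for around ten days, until the untransfected control is dead.

I needn't wait for clones. I'll titrate the surviving pool from 1 pM to 10 µM, going higher if the top plateau demands it, and read triplicates after a day. Vehicle, receptor-free cells and the old transient format go on the same plates. Repeated four-parameter fits will give me the EC50.

H1 may shift much less, since the effect is poorly mapped across receptors. My deciding test is whether 5 to 50 nM produces rising signals more than three standard deviations above vehicle. I'll recommend feedback only if stable cells fail it.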